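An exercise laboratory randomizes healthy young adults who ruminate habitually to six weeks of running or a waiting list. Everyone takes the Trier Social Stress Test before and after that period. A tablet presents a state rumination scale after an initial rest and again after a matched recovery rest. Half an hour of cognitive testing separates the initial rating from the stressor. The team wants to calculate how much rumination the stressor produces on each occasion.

The final score P arises from an initial level B, a drift D during cognitive testing and a change S across stress and recovery. Thus P − B = D + S.

A negative total cannot establish that S is negative, because D may be. This matters especially on repetition, when reliable increases over B can nearly disappear and about a third of high ruminators may end reliably lower. Heart rate and distress can still rise, so neither identifies S.

Separating the terms requires a rating J just before stress, giving D = J − B and S = P − J. Retain B too, because B and P follow rest whereas J does not.

With baseline standard deviation SD and reliability r, each rating has error variance SD² × (1 − r). Subtracting two ratings doubles it, so divide P − B and P − J by SD × √(2 × (1 − r)), held fixed across occasions. Error alone sends about 2.5% above 1.96 and 2.5% below −1.96.

Count both tails and unchanged cases by arm and occasion. If returning controls show near-chance increases and no mean rise against either baseline, running had little to prevent. Evidence for downward drift on second visits specifically is unconfirmed, so inspect D directly.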